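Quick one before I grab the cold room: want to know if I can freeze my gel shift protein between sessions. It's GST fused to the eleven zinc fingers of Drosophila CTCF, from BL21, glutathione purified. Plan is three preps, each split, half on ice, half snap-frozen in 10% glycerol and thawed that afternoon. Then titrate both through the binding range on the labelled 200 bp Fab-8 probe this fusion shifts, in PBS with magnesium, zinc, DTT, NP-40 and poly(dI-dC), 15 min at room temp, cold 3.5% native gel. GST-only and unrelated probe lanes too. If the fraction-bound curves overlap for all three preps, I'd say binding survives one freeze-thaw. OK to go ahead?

We can follow the protein from the split to the shifted band and ask where damage might hide. During freezing and thawing it could aggregate, stick to the tube, or lose zinc as its cysteines oxidise. Each would leave less active protein per microlitre. Since both halves come from one stock, matching dilutions would show that loss as a displaced curve or a lower plateau. A single saturating concentration could conceal it, but you are titrating through the binding range.

In the binding reaction, zinc and DTT might repair some damaged fingers. That would matter if we were claiming the protein never changes while frozen, but we only need it to work in this buffer after thawing. Phosphate can precipitate some of the added zinc, yet both halves see the same mixture, and the fusion already shifts this probe. If only the frozen half contains glycerol, we carry a little into the reaction, but at ordinary dilutions it is unlikely to offset a real loss across the whole curve.

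On the gel, we could mistake nonspecific sticking for recognition, which the poly(dI-dC), unrelated probe and GST-only lanes address. GST dimerisation may strengthen apparent binding, and some complex may fall apart during the run, but both affect the two halves alike, and we aren't claiming an absolute affinity. Aggregates that trapped probe would show up as signal in the wells.

Finally, an afternoon in the freezer tests the freezing and thawing themselves. It says little about months of storage, but your conclusion is limited to one cycle, and thawing the same day keeps the iced half from ageing into a poor reference.

Go ahead as planned. If the curves overlap for all three preps, I am fairly confident that binding survives one freeze-thaw under these conditions, with little risk of a hidden loss large enough to affect your gel shifts.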